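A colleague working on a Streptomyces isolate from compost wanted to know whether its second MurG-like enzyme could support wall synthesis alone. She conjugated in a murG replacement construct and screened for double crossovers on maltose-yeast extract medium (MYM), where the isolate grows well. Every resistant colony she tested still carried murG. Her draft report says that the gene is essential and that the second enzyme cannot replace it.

That conclusion is premature. A wall mutant can be unrecoverable on a medium where it grows normally once established, even with a backup enzyme. Deleting murG in Kitasatospora viridifaciens behaves this way on MYM. She should repeat the selection on L-phase medium (LPMA), which contains 20% sucrose, with MYM alongside, and stay on LPMA through the second crossover. Once sensitive PCR shows no intact murG, she should move the mutants promptly to MYM and judge growth there. The evidence covers only one gene in one species, so her parallel plates will test whether it applies.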